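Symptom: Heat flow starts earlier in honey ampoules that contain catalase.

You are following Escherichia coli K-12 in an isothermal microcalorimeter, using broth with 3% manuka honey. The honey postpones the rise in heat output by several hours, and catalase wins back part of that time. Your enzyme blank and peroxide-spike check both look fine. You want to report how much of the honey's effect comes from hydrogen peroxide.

Catalase can also weaken inhibition by manuka's methylglyoxal (MGO), so crediting all the recovered time to peroxide may overstate it. Your checks cannot detect this. Evidence is limited, so run MGO-matched artificial honey at 3%, with and without catalase. Record for 24 hours and measure delays to a fixed heat-flow threshold against broth with the same enzyme treatment.

Call the hours recovered P in real honey and R in artificial honey. Peroxide explains roughly P − R to P hours, an unvalidated estimate. Unless P exceeds R beyond replicate error, its contribution remains unproven.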